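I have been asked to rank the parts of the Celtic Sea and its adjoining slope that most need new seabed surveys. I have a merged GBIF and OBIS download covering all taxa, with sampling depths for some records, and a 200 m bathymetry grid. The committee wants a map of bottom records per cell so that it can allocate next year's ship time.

Pooled depths often exceed the gridded seafloor without necessarily being wrong. Deleting those records could cost me half of everything with a depth, mostly on the shelf, and leave survivors only about 5% benthic. I might send the ship to gaps I created.

I will exclude records claiming over 500 m inside the 500 m contour, probably well under 1%. Pixel failures I will flag, count separately and retain, ranking cells with and without them. Experience elsewhere is mixed, so I will first measure both losses on a random sample.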